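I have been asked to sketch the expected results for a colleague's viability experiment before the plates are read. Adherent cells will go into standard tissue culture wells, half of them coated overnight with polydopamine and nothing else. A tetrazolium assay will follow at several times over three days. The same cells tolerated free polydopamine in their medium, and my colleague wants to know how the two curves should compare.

My instinct says stickier means more cells, but this plastic already supports growth. Contact with the coating can improve attachment while slowing division, which the free material wouldn't reveal. I'll draw the coated curve above control for about 12 hours, then below over 24–72 hours, though still rising.

Labs disagree on this, so I need a pilot at 6, 24, 48 and 72 hours. I'll divide blank-corrected signal by cell number estimated from DNA. Matching ratios would mean fewer, equally active cells, and reduced EdU incorporation would confirm slower division.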